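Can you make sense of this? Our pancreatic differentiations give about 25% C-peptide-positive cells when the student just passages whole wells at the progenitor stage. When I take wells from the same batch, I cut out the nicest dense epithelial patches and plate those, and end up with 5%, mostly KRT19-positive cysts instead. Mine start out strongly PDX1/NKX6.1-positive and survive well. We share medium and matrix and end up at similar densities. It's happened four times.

My best bet is that your picking removes cells the progenitors need. PDX1/NKX6.1-positive cells can still become duct, and the untidy surroundings may be steering them toward endocrine fate.

1. You may be losing signals from neighboring mesenchymal or other cells. If so, adding them back should rescue the yield.
2. Your patches may stay too intact. Sheets readily seal into cysts and retain Notch signaling, which favors duct. Dissociate with Accutase and replate with 10 µM Y-27632 overnight.
3. You may be leaving the endocrine precursors behind. Stain patches and leftovers for NEUROG3, NKX2.2 and chromogranin A, and cut more widely if the leftovers are richer.

Split one batch into whole wells, intact patches, dissociated patches, dissociated patches plus leftovers, and leftovers alone. Match cell numbers and have one person plate everything. Rescue by dissociation points to structure, while rescue only by add-back points to missing cells. Labeling the leftovers will show whether they help your patches or become the C-peptide-positive cells themselves. Include patches in whole-well conditioned medium if you can, to test for a soluble signal.

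For production, use the student's method. If you need enrichment, try reaggregating dissociated patches in suspension, with a gamma-secretase inhibitor and 10 µM ALK5 inhibitor II during endocrine induction if you don't already use them.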